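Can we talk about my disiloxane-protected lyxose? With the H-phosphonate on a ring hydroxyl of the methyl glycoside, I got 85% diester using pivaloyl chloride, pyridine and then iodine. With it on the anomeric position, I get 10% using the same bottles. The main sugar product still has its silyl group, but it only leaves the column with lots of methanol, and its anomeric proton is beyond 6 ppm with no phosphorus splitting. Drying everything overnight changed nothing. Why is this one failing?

You are almost certainly making the glycosyl pyridinium salt. Activation makes the anomeric H-phosphonate a leaving group, your silylated sugar ionises readily, and pyridine traps it. The ring hydroxyl version cannot ionise that way. Look for pyridinium protons at 8 to 9.3 ppm and the glycosyl cation mass plus 79.

I'd replace pyridine with hindered, less nucleophilic 2,6-lutidine in both steps. Use 4 to 5 equivalents of alcohol and 2.5 to 4.5 of pivaloyl chloride at room temperature. Allow about a day, stopping when phosphorus NMR shows completion, since the disiloxane slowly opens. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water. Roughly 40% is realistic, though lyxose may differ, so start small.

An NMR sample before oxidation will show which step causes cleavage. If it persists, put the H-phosphonate on the other partner and couple it to the lyxose hemiacetal, checking the anomeric ratio afterwards, or replace the disiloxane with benzoates to suppress ionisation.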